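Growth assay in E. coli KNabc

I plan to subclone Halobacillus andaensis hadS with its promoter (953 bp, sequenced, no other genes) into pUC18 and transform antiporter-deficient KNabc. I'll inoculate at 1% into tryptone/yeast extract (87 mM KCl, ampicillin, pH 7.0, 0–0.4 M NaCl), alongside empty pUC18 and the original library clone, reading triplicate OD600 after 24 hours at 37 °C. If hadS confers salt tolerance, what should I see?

KNabc lacks the three main sodium/proton antiporters, NhaA, NhaB and ChaA. It grows well in potassium-based medium but is normally almost completely inhibited by about 0.2 M NaCl, so a gene that restores sodium tolerance gives a large difference in growth.

Could the vector or another cloned gene explain a rescue? The empty pUC18 control shares the backbone, host and ampicillin selection, so any vector effect would appear there too. The sequenced 953 bp insert contains only hadS and its promoter, leaving no neighbouring gene to take the credit. Growth beyond the empty-vector control can therefore be attributed to hadS.

With no added NaCl, all three strains should grow to similar densities. As salt rises, the empty-vector culture should fall away sharply, usually growing less at 0.1 M and staying near its starting OD600 at 0.2 M and above. The original library clone should keep growing, and the subclone should follow it closely if hadS accounts for its full tolerance. Both will probably decline towards 0.3–0.4 M, with the exact limit depending on the strength of the rescue.

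If hadS confers salt tolerance, you should see the clearest separation at around 0.2 M NaCl: the hadS subclone and library clone will be visibly turbid after 24 hours, at an OD600 of very roughly several tenths or more, while the empty pUC18 culture stays almost clear.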